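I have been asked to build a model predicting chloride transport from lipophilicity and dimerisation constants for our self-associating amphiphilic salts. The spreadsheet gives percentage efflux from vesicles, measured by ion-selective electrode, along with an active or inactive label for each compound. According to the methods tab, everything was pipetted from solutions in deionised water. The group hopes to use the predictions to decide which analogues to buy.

My labels need checking first, or I may end up modelling delivery. Salts like these can give no significant efflux from water yet work from DMSO. I'll request reruns from 5 mM DMSO stocks, inactives first, with solvent blanks and no aqueous predilution. I can't assume the labels will change, since findings vary and some such compounds are similarly potent from DMSO and 95:5 water/ethanol in a pH-gradient assay. That discrepancy is unexplained, so we need our own comparison, holding dose and vesicle batch constant. Stock solvent and concentration each get a column.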